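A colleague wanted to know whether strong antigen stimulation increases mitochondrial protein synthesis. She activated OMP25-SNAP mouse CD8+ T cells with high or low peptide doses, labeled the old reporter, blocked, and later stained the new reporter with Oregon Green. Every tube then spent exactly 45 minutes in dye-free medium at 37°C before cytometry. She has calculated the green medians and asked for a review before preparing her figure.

Most people would start by comparing those medians, trusting that equal timing makes the comparison fair. However, mitophagy removes green signal during those 45 minutes, fastest in cells with little old label. A lower median could mean either less synthesis or quicker clearance, and her files cannot distinguish them.

She should repeat the experiment and measure immediately after washing. Following 30 minutes in 5 µM dye at 37°C, the cells need two or three cold washes, spun for five minutes at 4°C, and should travel to the cytometer on ice. If they barely exceed tag-negative or freshly blocked cells, she should wash more or use less dye.

Her figure should show S(0) by division and old-label intensity, where S is the subset median less the time-matched tag-negative median. This is the closest estimate of synthesis, though prior turnover still affects it.

Warm incubation belongs in a separate panel showing S(t)/S(0) at 30, 60 and 120 minutes, with vehicle or 20 nM bafilomycin A added right after labeling. Dimming that the drug reduces points to clearance. Protection may be only partial.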